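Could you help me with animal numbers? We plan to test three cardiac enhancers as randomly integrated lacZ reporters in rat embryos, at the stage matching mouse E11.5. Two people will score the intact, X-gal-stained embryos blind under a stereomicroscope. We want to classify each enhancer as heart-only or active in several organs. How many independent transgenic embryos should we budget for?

The number depends on what each embryo can tell you, and yours will all be inspected from the surface, where organs overlap and differ in their own colour. Replication deals with errors that vary between specimens. If anatomy conceals a signal, it can do so every time, and two blinded observers will agree on the same wrong answer.

In E11.5 mice, liver staining can be overlooked or credited to the heart even when the pattern seems obvious. The probable reason is that the liver is naturally red and lies immediately under the heart. Rats share that arrangement, so I would suspect the same problem, although it takes sections to find out. Your error would run towards too many heart-only enhancers.

Budget for at least three independent embryos that agree on each domain, as is conventional for random integration, and reserve them for histology. With only three enhancers, cover them all, including the ones that look clear. From 70% ethanol, go through 80%, 95% and three changes of 100%, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes each. Keep xylene out, because it can dissolve the stain. Cut at 5 µm through both organs and compare with a nontransgenic littermate. If blue appears within liver cells on two or more sections, check it in further embryos. Classify an enhancer as heart-only only after its liver has been examined this way.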